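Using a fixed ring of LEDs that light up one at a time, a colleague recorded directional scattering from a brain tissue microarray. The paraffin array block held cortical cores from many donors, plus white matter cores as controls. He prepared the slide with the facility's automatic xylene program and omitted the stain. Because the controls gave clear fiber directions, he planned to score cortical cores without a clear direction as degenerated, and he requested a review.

Those scores could mistake slide preparation for disease. An LED ring relies on refractive index contrast just as a moving lamp does. Removing paraffin can erase cortical orientations while white matter controls continue to pass, and adding stain reverses only part of the loss.

He should take another array section, bypass the xylene program, and image it in wax at a newly chosen, constant exposure. All donors should be compared at that stage. Since the cortical benefit is not firmly established, he should verify it by rescanning the same cores after dewaxing.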